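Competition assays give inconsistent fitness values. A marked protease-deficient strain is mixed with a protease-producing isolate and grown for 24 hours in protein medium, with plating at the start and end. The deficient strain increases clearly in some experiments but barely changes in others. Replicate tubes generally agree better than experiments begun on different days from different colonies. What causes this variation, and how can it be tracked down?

The likeliest cause is variation in the starting conditions, since tubes that share precultures agree. A protease-deficient strain gains most when it is rare and producers are supplying plenty of digested protein, so starting ratio and density both matter. Preculture age also changes lag and protease induction, while carried-over nutrients let both strains grow without cooperating. Grow precultures for a fixed time to the same density, wash twice, and start at a fixed ratio and density, such as 10% deficient cells at a total OD600 of 0.02.

Next most likely are real differences between colonies. The producer stock may be mixed or contain protease-negative mutants, particularly if it is an evolved or clinical isolate. Streak both strains freshly from the freezer, check 20 to 50 colonies on skim milk agar, and make new stocks from verified clones if they vary. If your producer is casein-evolved P. aeruginosa, also check that its clones grow alone on casein, or with N-acetyl-L-glutamate as sole nitrogen source. Both tests usually expose rpoS mutants, which clear milk normally but rely on their neighbours' secreted aminopeptidase. The third candidate is medium or aeration, which can leave cultures at different growth stages at 24 hours. Use one batch of medium and keep volume and shaking constant.

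Start tracking it down with your existing counts. Calculate relative fitness as ln(final/initial count) for the deficient strain divided by the same for the producer, then plot it against measured starting frequency, starting density and total growth. If the weak results come from cultures that grew least, they may just need longer, so sample at 48 hours too.

Then compete three independent colony pairs on one day, in triplicate, freeze those precultures, and repeat from the frozen stocks on two more days. Differences that follow a pair are heritable, shifts in all pairs together implicate medium or handling, and erratic differences between pairs point to preculture condition. Vortex well and count at least 100 colonies of each type, using selective plates if the marker allows.

If variation persists, inoculate precultures from single-use frozen aliquots and run five or six independent days, with every comparison included on each. Treat days as your replicates, because sister tubes understate the real error.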